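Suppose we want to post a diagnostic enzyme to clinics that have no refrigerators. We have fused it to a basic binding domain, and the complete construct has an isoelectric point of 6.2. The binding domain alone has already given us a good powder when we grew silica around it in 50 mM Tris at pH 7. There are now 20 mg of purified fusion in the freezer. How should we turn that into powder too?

Start with 50 mM glycine at pH 7.4, without Tris or additives, and watch the pH, because glycine barely buffers there. In Tris, acidic or near-neutral proteins can give essentially no filterable powder, even with a basic domain attached. Don't let magnesium fool you, either, since it can produce precipitate while most of your protein stays behind. Glycine can capture nearly everything, though the evidence is narrow. So try 1 mL in each buffer, spin, wash, and subtract the protein in the liquids from your input. Scale up whichever captures more.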